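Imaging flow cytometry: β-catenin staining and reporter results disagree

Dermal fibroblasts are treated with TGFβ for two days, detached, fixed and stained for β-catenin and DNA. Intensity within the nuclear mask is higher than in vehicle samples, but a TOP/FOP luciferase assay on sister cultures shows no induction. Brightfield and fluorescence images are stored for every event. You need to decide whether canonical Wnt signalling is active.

Most people first restain with an antibody against dephosphorylated "active" β-catenin. This cannot resolve the disagreement, because TGFβ can enlarge that pool, and the nuclear one, as part of a cell-wide increase that leaves Wnt transcription off. The reporter may be right.

**Remedy.** Gate focused single cells. Make a cytoplasmic mask by removing the DNA mask from the brightfield cell mask. Correct the mean pixel intensity in each compartment by subtracting its secondary-only value, then divide nucleus by cytoplasm for every event. Compare median ratios with vehicle, paired by independent experiment, and list both intensities alongside. Include APC knockdown and non-targeting samples to prove that your masks can detect a rising ratio.

**Reading the result.** Activation should raise the ratio together with nuclear intensity. When both masks brighten and the ratio stays put or slips, record accumulation without nuclear enrichment.

**Caution.** Laboratories have not all seen the same response to TGFβ. Verify yours by measuring AXIN2 in matched serum and confirming that a GSK3 inhibitor induces the reporter.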